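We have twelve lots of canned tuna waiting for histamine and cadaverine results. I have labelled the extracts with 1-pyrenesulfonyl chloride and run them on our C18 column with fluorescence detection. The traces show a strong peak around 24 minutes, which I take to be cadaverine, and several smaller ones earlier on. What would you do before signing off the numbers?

That strong peak may contain histamine too. Unlike cadaverine, histamine can form three excimer-emitting products, all doubly labelled, with two eluting early and one just after cadaverine. This rests on little published work, so verify it first.

1. Run a histamine-only dilution series and a reagent blank.
2. Locate every excimer peak that tracks concentration, anywhere in the run.
3. Tune the gradient until the last is resolved from cadaverine by at least 1.5, then reinject everything.
4. Calibrate and quantify using histamine's combined area, since any single peak captures only a fraction, which may vary.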